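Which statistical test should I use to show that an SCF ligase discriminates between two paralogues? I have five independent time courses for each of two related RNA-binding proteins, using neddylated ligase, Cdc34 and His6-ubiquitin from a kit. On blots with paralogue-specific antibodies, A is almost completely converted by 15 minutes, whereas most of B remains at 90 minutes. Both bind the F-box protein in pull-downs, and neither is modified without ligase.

You need one more experiment before any statistics: repeat the comparison with untagged ubiquitin. The kit's His6 tag can strongly impede modification of one substrate without affecting another. Five replicates would simply repeat that distortion five times, and A's success says nothing about B's sensitivity.

Set up A and B with each ubiquitin at 75 µM, keeping the E2 and all other components unchanged. Sample at 0, 2, 5, 15, 45 and 90 minutes. Take the unmodified band U from unsaturated images, compute 1 − U(t)/U(0), and compare initial slopes after correcting for your no-ligase controls.

If B alone speeds up, the tag skewed your comparison. If both speed up similarly, suspect the tag or stock in general. If neither does, look at B's folding, any priming modification and another E2. In every case, do your statistics on the untagged rates.

The effect rests on limited, qualitative evidence, so B may really be slower. Just don't substitute Flag-ubiquitin unchecked, because it also needs validating on both proteins.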